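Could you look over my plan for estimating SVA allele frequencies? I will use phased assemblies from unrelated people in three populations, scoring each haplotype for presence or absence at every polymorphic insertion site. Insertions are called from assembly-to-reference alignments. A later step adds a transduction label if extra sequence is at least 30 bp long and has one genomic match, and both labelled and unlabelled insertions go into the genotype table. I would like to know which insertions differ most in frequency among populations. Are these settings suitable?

Yes, they are suitable, because every insertion reaches your genotype table regardless of its label.

The length and uniqueness rules cause trouble when the question concerns transductions themselves, such as how many there are or which sources produced them. In assembled human genomes, polymorphic SVAs carry transductions down to 9 bp, and some longer ones match more than one locus. Your labelling step would overlook those. However, a haplotype with an overlooked transduction is still scored as carrying the insertion, so neither the numerator nor the denominator of your frequency changes.

Start by merging calls that represent the same insertion across haplotypes. At each site, score a haplotype as present or absent only if its assembly spans the site, and otherwise mark it missing. For each population, divide the number of haplotypes carrying the insertion by the number scored. Give a confidence interval for each frequency, and rank the sites by your chosen measure of population differentiation.

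Tracing source elements would add nothing to those estimates, so run the pipeline with its current settings.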